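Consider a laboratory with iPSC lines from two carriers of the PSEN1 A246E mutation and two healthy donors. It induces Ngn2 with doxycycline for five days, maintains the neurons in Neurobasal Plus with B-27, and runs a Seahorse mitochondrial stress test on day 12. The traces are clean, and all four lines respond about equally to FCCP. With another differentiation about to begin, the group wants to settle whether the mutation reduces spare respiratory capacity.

These traces cannot settle the question. Standard B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably buffer the stress that separates mutant neurons from controls.

In the next differentiation, move all four lines into medium containing 2% B-27 minus antioxidants when doxycycline ends on day 5. Make this the primary condition, and replace the medium every three days.

Measure on both day 12 and day 20. With Ngn2 alone, the deficit may take until day 20 to emerge, so an earlier negative is inconclusive. Co-inducing miR-9/9* and miR-124, from a construct without Bcl-xL, can bring it forward to day 12.

Subtract the oxygen consumption remaining after rotenone and antimycin A from both the FCCP rate and the last baseline rate. Divide the first difference by the second to obtain spare capacity. Check nuclear counts and maturation markers to exclude cell loss or slow differentiation.

The evidence is limited and results differ between laboratories, so test antioxidant dependence yourself with parallel wells in complete B-27. Describe any deficit as vulnerability under reduced antioxidant support.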